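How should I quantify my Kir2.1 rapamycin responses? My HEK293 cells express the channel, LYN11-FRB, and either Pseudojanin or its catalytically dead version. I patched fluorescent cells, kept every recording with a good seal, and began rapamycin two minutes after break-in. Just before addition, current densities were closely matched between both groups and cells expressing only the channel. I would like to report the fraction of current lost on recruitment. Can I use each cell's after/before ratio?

Yes, that ratio suits your data.

It becomes misleading when the phosphatase has removed current before the recording begins. Pseudojanin is active without rapamycin and probably reaches membrane lipids from the cytosol. When expressed with its anchor, it can leave a highly sensitive channel such as KCNQ1/KCNE1 almost silent. The ratio then describes only a remnant, and the channel may appear insensitive.

The deciding comparison is uninduced current density in active versus dead enzyme cells, and you already have it. Your groups match, and you did not create that match by rejecting small currents. Go ahead as follows.

1. Choose one negative test voltage, such as −100 mV, and apply the same leak correction throughout.
2. Average several stable sweeps immediately before rapamycin to obtain each cell's starting current.
3. Average the same number of sweeps at a fixed time after addition, late enough for the response to have settled.
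4. Calculate R = current after / current before for each cell. The fraction lost is 1 − R.
5. Repeat this for the dead enzyme cells using identical time windows. They account for rundown and any effect of rapamycin itself.
6. Compare R between groups, showing individual cells and the difference with its confidence interval. Include the starting densities in your report.

A lower R with active Pseudojanin supports dependence on the lipids it removes. Since it acts on both PIP2 and PI4P, you would need the single-activity variants to separate their contributions.

Reports of suppression before induction are mixed across labs and channels, so look at the starting densities again if you change your channel or expression conditions. For these recordings, your planned analysis needs no adjustment.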